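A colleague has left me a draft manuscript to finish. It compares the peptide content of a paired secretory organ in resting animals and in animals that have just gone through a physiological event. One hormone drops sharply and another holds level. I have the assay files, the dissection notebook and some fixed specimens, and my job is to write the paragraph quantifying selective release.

Before writing, I should ask whether a torn organ would give this same pattern. It would if the first hormone were packed into an easily lost corner and the second were spread everywhere. That is the arrangement in crab pericardial organs, where poor recovery can pass for roughly 95% depletion of ecdysis-triggering hormone. The level hormone reassures me only if both occupy the same place.

I will therefore double-label the fixed specimens as whole mounts, then search the notebook for evidence that the target-rich parts were recovered at each stage. An even distribution or reliably whole organs would largely settle my worry.

Failing that, my paragraph will give recovered amounts, specify per organ or per pair, and say that unequal tissue loss could explain them. It will contain no release percentage.

To claim more, I need new organs from just before and after the event, selected on anatomy before extraction, with exclusions counted by stage. I would add deliberately trimmed controls, staining for emptied terminals, and a chromatographically validated time course of circulating hormone.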